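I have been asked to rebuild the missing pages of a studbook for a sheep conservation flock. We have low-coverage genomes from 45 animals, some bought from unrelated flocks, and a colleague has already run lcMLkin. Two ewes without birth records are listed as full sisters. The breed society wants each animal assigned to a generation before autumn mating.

Those ewes could still be dam and daughter. The label rests on k0, the estimated fraction of the genome where they share no inherited copy. In human data, that estimate can put a parent and child in the sibling cluster despite good coverage. I don't know the risk in sheep, so I'll examine every first-degree pair before entering anything.

I'll sample one read per SNP and plot mismatch along each autosome. With unrelated sheep averaging b, dam and lamb should hold at 0.75b, while sisters should move among 0.5b, 0.75b and b. I'll enlarge 1 Mb windows until sqrt(p(1−p)/n), for rate p over n SNPs, is well under 0.25b, using documented families as controls.

I also want identical-by-descent segments, called with a sheep reference panel and map, since human settings may not transfer. Nearly complete sharing indicates dam and daughter, and a more fragmented three quarters indicates sisters. Agreement between these checks overrules k0. Otherwise the entry stays unresolved. I'll also inspect runs of homozygosity, because inbreeding would shift my expectations.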